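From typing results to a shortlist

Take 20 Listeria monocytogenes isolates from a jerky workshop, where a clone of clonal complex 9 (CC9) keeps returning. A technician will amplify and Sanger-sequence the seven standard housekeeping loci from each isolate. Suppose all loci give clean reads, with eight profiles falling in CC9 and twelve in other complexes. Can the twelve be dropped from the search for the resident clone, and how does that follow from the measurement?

Typing data of this kind arise in three stages. Each housekeeping sequence receives an allele number, the seven numbers specify a sequence type, and related sequence types form a clonal complex. Membership is thus a function of those seven sequences alone.

A CC9 qPCR adds a further link, because it infers membership from the accessory gene lmo1118. That link can fail. Close relatives within a CC9 clone can differ in carrying the gene, and those without it give negative reactions. This is why isolates left unassigned by qPCR need sequencing before exclusion.

Here the technician reads the seven defining loci directly. Neither lmo1118 nor a Ct threshold enters the calculation, so the assignment is identical whether that gene is present, lost in the workshop or lost in culture. A complete profile belonging to another complex establishes that the isolate lies outside CC9, and hence outside any clone within CC9.

Drop the twelve isolates and take the eight CC9 isolates forward as the shortlist.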